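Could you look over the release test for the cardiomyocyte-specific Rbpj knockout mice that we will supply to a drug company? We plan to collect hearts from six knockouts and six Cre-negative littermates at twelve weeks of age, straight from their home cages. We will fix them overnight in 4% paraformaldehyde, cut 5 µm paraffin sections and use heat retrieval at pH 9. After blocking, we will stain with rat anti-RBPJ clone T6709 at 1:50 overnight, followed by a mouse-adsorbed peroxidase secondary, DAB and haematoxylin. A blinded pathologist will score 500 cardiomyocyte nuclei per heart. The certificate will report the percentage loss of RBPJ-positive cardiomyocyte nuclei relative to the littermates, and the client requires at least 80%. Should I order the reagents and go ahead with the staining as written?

What does the certificate depend on? It needs control cardiomyocyte nuclei to stain reliably, and the stain to disappear when Rbpj is deleted.

Could leftover protein or mouse immunoglobulin hide the loss? I doubt it. Deletion well before twelve weeks should allow protein turnover, and the adsorbed secondary addresses endogenous immunoglobulin. Blinding and 500 nuclei per heart cover scorer bias and counting noise.

Will the controls be positive? RBPJ is broadly expressed and present without Notch signalling, so my first thought is yes. However, being present does not guarantee being stainable. Its chromatin binding and partners change with Notch activity, and T6709 staining in fixed tissue may favour cells with an active pathway, although results on this differ between laboratories. Adult cardiomyocytes have little Notch activity unless stressed, and these mice come straight from their cages. I therefore see a real risk that controls will look nearly as blank as knockouts. Retrieval at pH 9 may help, but nothing stated establishes that it will.

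Would more antibody or longer DAB development rescue that? It could instead raise background in both groups. With an illustrative 3% background and 10% of control nuclei positive, a perfect knockout would show only (10 − 3)/10 = 70% loss and fail.

Can the right nuclei be identified? Most cardiac nuclei belong to other cells, which retain RBPJ, and haematoxylin alone leaves some ambiguous. Miscounting them would also understate the loss, especially if true myocyte staining is weak.

Should you proceed as written, then? I would not yet. Order enough for a pilot on two control hearts and one knockout, adding a cardiomyocyte nuclear marker such as PCM1. Adopt the release test only if most control myocyte nuclei stain clearly and knockout myocytes are blank beside positive neighbours. Otherwise, agree a deletion assay on sorted cardiomyocyte nuclei with the client. I suspect the present test would understate a good knockout, though my confidence is only moderate.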